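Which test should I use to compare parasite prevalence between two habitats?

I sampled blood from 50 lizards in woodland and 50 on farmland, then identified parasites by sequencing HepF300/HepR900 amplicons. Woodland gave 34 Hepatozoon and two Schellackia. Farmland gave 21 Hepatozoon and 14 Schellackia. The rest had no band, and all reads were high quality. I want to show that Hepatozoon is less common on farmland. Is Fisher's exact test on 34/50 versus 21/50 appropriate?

Best answer: Retest the 16 Schellackia samples with hemogregarine-specific primers, such as the HEMO pair, before comparing anything. You are counting them as Hepatozoon negatives, but their status is unknown. HepF300/HepR900 were intended for Hepatozoon, yet they amplify eimeriorinids like Schellackia more readily in co-infected hosts, and the read can still be excellent. A habitat with more Schellackia can thus appear to have less Hepatozoon.

To see what is at stake, calculate positives/total and (positives + unresolved)/total for each habitat. Detected prevalence lies between 68% and 72% in woodland, and between 42% and 70% on farmland. Your entire difference could disappear.

Add each sequence-confirmed retest positive to its habitat's count, and call a sample "not detected" only when the independent molecular test is negative. If you kept smears, gamonts demonstrate hemogregarine infection, although their absence cannot clear an animal. Fisher's test is then fine for the corrected counts. Show the ranges if any samples remain unresolved.

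Only a small amount of evidence underlies this bias, but you can examine it in your own lab by sequencing products from deliberately mixed templates.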